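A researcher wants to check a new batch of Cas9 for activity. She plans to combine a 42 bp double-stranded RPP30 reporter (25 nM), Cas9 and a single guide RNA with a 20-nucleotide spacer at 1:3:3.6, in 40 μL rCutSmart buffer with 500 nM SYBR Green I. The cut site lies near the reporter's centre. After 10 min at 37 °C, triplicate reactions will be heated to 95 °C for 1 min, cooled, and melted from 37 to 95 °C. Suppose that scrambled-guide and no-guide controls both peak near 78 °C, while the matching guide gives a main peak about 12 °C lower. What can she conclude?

Let's draw what cutting would give us. A 42 bp duplex becomes two pieces of about 21 bp, and halving the length at this concentration should lower the melting temperature by roughly 10 to 15 °C. The pieces could easily merge into one peak, so the observation fits.

Could the guide produce that peak without cutting? We have 90 nM guide against 25 nM reporter, and a 20 bp RNA–DNA hybrid could melt in a similar range. The scrambled control wouldn't reveal this. But to give the main peak, the guide must keep most of the target strand away from its full-length partner. As we cool from 95 °C, the 42 bp duplex forms first, near 78 °C, before the short hybrid is stable. Any guide that does bind leaves 22 bases unpaired, giving the DNA partner a toehold from which to displace it. A 3.6-fold excess cannot offset that many extra base pairs, and SYBR Green reports hybrids less brightly anyway.

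Could Cas9 merely be binding and holding the duplex open? It would have to survive the minute at 95 °C, which denatures ordinary Cas9 and releases the DNA, so we can dismiss that too.

She can conclude that the batch is active and cuts this reporter in a guide-dependent way. If little remains at 78 °C, most of the reporter was cut within ten minutes. With enzyme in threefold excess, this establishes that the batch works, though it doesn't measure what fraction of the protein is active.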